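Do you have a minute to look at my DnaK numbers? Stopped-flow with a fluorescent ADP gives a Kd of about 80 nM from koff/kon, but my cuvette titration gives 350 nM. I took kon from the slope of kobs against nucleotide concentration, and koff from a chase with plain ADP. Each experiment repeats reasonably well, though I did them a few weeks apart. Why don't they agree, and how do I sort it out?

My best bet is that the titration is reading too weak. If the fixed component is near or above the Kd, a hyperbolic fit overestimates it because free and total ligand differ. With a true Kd of 80 nM, about 0.5 µM sites would put the midpoint near your 350 nM. Refit with the quadratic binding equation, correcting for dilution and free probe fluorescence.

Next I'd suspect the protein. DnaK often carries nucleotide through purification, which competes with the probe, and it may have lost activity in storage. Either can inflate a titration Kd while barely affecting your kinetics. Titrate a few micromolar DnaK with probe to count sites, and check A260/A280 or run a deproteinised sample on HPLC. Strip any nucleotide you find, removing the phosphatase completely if you use one.

The third candidate is buffer. Phosphate slows ADP release from DnaK, and magnesium, potassium and temperature also matter, so both numbers could be right for their conditions.

If refitting doesn't settle it, repeat both experiments on one day with one aliquot and buffer. Hold the probe at 20 to 50 nM, signal permitting, and titrate DnaK from about 10 nM to 3 µM, subtracting a protein blank. Wait five dissociation half-lives per addition. For the chase, use at least a hundredfold excess of ADP and confirm that doubling it leaves the rate unchanged.

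Your existing traces offer another check: the intercept of the kobs plot should match the chase koff, although small intercepts are poorly determined. A clear mismatch, curvature or a second phase would suggest two-step binding or, with a mant label, isomers that bind differently. In that case, simple koff/kon may not equal Kd, so fit the traces globally or try a single-isomer probe.

Should the gap survive, ITC with the same probe and nucleotide-free DnaK gives an independent affinity and stoichiometry.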